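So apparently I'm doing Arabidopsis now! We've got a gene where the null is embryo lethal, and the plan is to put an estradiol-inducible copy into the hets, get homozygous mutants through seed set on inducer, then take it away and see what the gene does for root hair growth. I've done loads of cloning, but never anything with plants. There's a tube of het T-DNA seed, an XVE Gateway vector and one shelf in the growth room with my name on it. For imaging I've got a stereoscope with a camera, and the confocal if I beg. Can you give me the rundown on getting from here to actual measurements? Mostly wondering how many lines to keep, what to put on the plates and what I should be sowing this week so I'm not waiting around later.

Sow about 40 seeds from your tube this week, plus the matching wild type, and repeat in two weeks as insurance. Stratify for three days at 4°C, then grow at 22°C with 16 hours of light. Expect eight to ten months to solid measurements.

- While they grow, clone your coding sequence into XVE and transform Agrobacterium GV3101. Check that the vector's plant marker differs from the T-DNA's. Also build an add-back with the coding sequence between its own promoter and terminator, to dip in parallel.
- Identify hets by PCR, using an intron primer or one outside the cloned region so the wild-type reaction ignores your transgenes.
- At five to six weeks, dip about ten flowering hets in Agrobacterium suspended in 5% sucrose with 0.02 to 0.05% Silwet L-77.
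- Select and genotype 40 to 60 T1s, keeping 10 to 15 carrying the null allele. From bolting, treat flowers and siliques every day or two with 10 to 20 µM estradiol plus 0.01% Silwet. Abortion falling from 25% towards 6% suggests rescue.
- Genotype T2s for homozygous nulls, and bulk three independent lines on inducer, favouring single-locus inserts with little uninduced expression. Keep two add-back lines too.

Use vertical plates of half-strength MS, 1% sucrose, 0.5 g/L MES and 1% agar at pH 5.7. Start with 5 µM estradiol, added after cooling, then find the lowest rescuing dose to speed withdrawal. Germinate surface-sterilised seed for four days, rinse, and transfer to estradiol or matched DMSO, with wild type and the add-back on both. Mark the root tips and image new growth daily, checking depletion by RT-qPCR.

Your stereoscope is enough. In Fiji, measure hair density and about 20 mature hair lengths per root, on 15 roots per condition in three experiments. Practise on wild type now.

Compare induced mutants with wild type first. XVE lacks native regulation, so even healthy seedlings might already have abnormal hairs, and withdrawal would then understate the gene's role. If they do, check that the add-back is normal and report both conditions against wild type.

The main risk is estradiol reaching embryos poorly, so build a backup driven by an embryo promoter such as ABI3 and dip it in parallel. If neither rescues, use an inducible artificial microRNA in wild type.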